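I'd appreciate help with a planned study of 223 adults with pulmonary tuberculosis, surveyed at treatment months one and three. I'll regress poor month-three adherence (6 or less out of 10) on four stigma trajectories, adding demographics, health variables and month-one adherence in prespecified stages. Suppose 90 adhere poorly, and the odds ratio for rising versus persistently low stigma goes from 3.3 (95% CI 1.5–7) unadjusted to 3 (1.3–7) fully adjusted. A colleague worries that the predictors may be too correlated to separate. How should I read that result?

Read it as evidence that patients with rising stigma have about three times the odds of poor month-three adherence compared with those whose stigma stays low, even allowing for month-one adherence and your other covariates.

If the predictors were too correlated to separate, adjustment would greatly inflate the standard error of the stigma coefficient, often with large swings in the estimate. Your intervals imply a standard error on the log odds scale of roughly 0.39 before adjustment and 0.43 afterwards. That increase of about 10% is ordinary when adding covariates to a logistic model, and the estimate barely moves from 3.3 to 3. Any correlation among the other covariates may blur their own coefficients, but it has not destabilised this comparison. Ninety poor adherers also provide reasonable support for a modest, prespecified model.

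Report the staged estimates and describe rising stigma as independently associated with poor adherence, with an adjusted odds ratio of 3 and an interval of 1.3–7 that allows anything from a modest to a strong association.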